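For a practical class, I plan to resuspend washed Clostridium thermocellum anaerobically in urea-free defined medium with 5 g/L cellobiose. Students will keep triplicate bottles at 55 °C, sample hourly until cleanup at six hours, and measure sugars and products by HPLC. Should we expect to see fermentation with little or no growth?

You're removing a nutrient while relying on the cells to keep working, and that can depress activity when the missing ingredient also supports metabolism. In this organism, nitrogen omission eventually halts fermentation with about half the cellobiose left, possibly because some glycolytic enzymes are activated by ammonium. People running multi-day experiments therefore keep urea and limit sulfur.

That failure takes time, though. The slowdown comes after about 24 hours, and your class finishes at six, well within the period when the cells are still fermenting. Expect cellobiose to fall and products such as acetate and ethanol to rise, with little growth. Make up the urea-free medium and sample hourly as planned.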